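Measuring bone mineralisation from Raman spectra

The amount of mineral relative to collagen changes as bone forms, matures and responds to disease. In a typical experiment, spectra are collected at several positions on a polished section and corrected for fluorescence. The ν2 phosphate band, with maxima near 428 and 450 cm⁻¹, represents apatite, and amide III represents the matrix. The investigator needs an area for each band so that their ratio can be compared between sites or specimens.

The ν2 area should be obtained by fitting, because the organic matrix contributes a shoulder near 393 cm⁻¹, extending over roughly 380–410 cm⁻¹. Simple integration counts this as mineral and inflates the ratio, most severely in poorly mineralised tissue. A baseline anchored on the shoulder makes the opposite error and cuts away phosphate signal. Even a narrower window retains some matrix contribution.

1. Extract 375–500 cm⁻¹. If background remains, subtract a line anchored near 370–378 and 495–505 cm⁻¹, clear of both the shoulder and another organic band at 520–545 cm⁻¹.
2. Fit the mean spectrum with five non-negative Gaussians. Confine the organic centre to about 388–397 cm⁻¹. Start the four phosphate centres at 420, 430, 450 and 460 cm⁻¹, and restrict their widths so that they cannot absorb the shoulder. Adjust these suggested settings to the data.
3. Fit the individual spectra with centres and widths held near the values from the mean.
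4. Calculate each area as 1.0645 × height × full width at half maximum. Sum only the four phosphate areas, which should not be interpreted separately, and divide by the amide III area.

A satisfactory fit leaves featureless residuals at 380–410 cm⁻¹, returns a similar sum from different starting values, and gives an organic area that tracks amide III. The ν1 phosphate width should also be recorded, since relative ν2 area increases with falling crystallinity. This matters chiefly when bone is compared with highly crystalline apatite.

When noise or resolution prevents a stable fit, integrate 410–460 cm⁻¹ above the same baseline and acknowledge the residual bias. The procedure rests on limited evidence and has not been calibrated against independent mineral content. It can be checked with hypochlorite-deproteinised bone, which should need only four Gaussians, and EDTA-demineralised bone, which reveals the shape of the shoulder.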